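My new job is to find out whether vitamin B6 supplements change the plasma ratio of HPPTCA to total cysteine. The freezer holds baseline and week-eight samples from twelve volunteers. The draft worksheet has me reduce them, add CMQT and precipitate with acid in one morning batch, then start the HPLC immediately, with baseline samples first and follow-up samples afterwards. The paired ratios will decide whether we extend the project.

That sequence could manufacture a supplement effect. Residual CMQT labels HPPTCA slowly once acid is added, so its peak climbs for about five hours while cysteine stays nearly flat. Baseline ratios would read low simply because they ran first. I will leave every acidified tube, including calibrators, at room temperature for five hours without neutralizing or removing reagent, then spin and inject within the following 48 hours. Since that timing rests on one laboratory's experience, I will confirm the plateau with hourly and next-day injections of a spare preparation before comparing visits.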